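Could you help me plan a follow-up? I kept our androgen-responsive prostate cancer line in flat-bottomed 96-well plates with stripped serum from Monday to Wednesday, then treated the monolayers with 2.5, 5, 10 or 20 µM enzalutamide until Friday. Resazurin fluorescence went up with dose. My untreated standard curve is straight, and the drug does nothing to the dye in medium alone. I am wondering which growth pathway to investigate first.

A well gets brighter when it holds more cells or when each cell reduces more resazurin, and enzalutamide appears to cause the latter. Neither of your controls contains treated cells, so neither separates these explanations.

Before pursuing pathways, repeat the series with sister wells for DNA and ATP. Subtract backgrounds and scale everything to stripped-serum vehicle. I expect both to be flat or slightly down, although your line needs checking because the evidence is narrow. If scaled fluorescence divided by scaled DNA reproducibly exceeds one, report higher reducing activity. Pursue growth only if DNA rises.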